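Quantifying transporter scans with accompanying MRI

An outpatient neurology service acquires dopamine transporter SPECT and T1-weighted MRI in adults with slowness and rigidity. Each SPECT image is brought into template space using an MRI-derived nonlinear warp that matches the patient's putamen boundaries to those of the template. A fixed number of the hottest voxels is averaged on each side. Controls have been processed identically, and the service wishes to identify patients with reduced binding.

Template images arise by stretching anatomy, and the type of stretch determines the putamen's final size. Affine registration leaves small heads with oversized striata, because striatal volume follows roughly intracranial volume^0.4. Fixed counts then inflate binding and should be multiplied by the affine determinant raised to 0.6.

Here, the nonlinear warp already brings every putamen to the template's size, so a fixed count samples the same fraction in everyone. Scaling it would introduce bias. Inspect the alignment as usual, keep the count, calculate (hottest-voxel mean / reference uptake) − 1, and compare the lower side with the control limits.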